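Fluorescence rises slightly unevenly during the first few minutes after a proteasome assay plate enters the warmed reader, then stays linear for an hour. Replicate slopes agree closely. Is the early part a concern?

No, that is normal settling, most likely as the plate warms to the reader's temperature. Both the cleavage rate and the fluorescence depend on temperature, and wells warm at slightly different speeds. Mixing and small bubbles clearing can contribute too. An hour of linear signal with closely matching replicate slopes means the assay is working well.

Leave out the first 5 to 10 minutes, or however long the traces take to straighten, and fit the slope over the same window for every well, for example 10 to 60 minutes. Subtract the slope of the substrate-only blank and note the window in your methods. Use slopes rather than the final reading minus the first, since that first point is the least reliable. There is no need to repeat the plates you have already run.

If you want a tidier start, warm the buffer and the loaded plate to assay temperature for about 10 minutes, then start the reaction with warmed substrate and shake briefly. Keeping the plate covered while it warms limits evaporation from the edge wells.

The early phase only deserves separate attention if you are measuring inhibitor onset, because slow-binding and covalent inhibitors produce real curvature there. For ordinary activity comparisons, pre-incubate any inhibitor for a fixed time, typically 30 minutes, and carry on using the linear portion.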